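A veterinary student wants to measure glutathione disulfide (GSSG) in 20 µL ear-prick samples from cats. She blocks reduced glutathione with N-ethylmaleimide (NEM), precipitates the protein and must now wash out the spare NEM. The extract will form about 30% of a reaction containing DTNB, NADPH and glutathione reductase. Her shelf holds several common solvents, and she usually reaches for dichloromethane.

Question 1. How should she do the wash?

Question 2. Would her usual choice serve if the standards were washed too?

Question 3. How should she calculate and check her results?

Answer 1. Use three extractions with five volumes of 1-octanol. For each, shake 150 µL of supernatant with 750 µL for two minutes, spin for 30 seconds at 10,000 × g and discard the upper layer. The NEM fraction left after n rounds is 0.2ⁿ, so three leave 0.8%. Octanol preserves about 95% of the cycling rate without evaporation.

Answer 2. It would serve only partly. Dichloromethane costs about half the rate at this loading, probably because solvent dissolved in the extract inhibits the reductase. Washing the standards prevents a twofold underestimate, but the lost signal stays lost, which matters with so little GSSG. Chloroform and ethyl acetate suppress the rate further.

Answer 3. She should neutralize the extracts, record A412 at one temperature, subtract the blank slope, divide by the calibration slope from identically processed standards and correct for dilution. Comparing a processed standard with GSSG in plain buffer will reveal remaining inhibition. Because performance in human blood may not carry over to cats, she should also verify precision and spike recovery.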